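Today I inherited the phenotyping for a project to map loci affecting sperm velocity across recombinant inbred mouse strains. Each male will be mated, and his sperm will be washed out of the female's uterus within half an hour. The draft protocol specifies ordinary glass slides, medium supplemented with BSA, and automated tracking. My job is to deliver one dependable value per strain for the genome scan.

As drafted, this could map stickiness. Even with BSA, something like three quarters of newly ejaculated sperm will tether to glass by the head, dragging down apparent velocity. I need a surface that leaves them free. I will try drying 0.5–1% agarose onto slides and coverslips, rehydrating it, and running one fresh ejaculate on both that and bare glass. Epididymal sperm would give false reassurance because they hardly adhere. Phenotyping starts once the videos show no more than about one motile cell in ten tethered, with tails beating as strongly as before.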